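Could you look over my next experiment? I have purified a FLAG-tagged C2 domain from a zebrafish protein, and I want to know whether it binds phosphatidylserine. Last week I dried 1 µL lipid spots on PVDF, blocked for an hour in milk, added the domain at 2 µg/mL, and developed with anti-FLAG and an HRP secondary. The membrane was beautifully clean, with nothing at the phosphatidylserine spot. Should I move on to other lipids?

Keep phosphatidylserine for now, because that hour in milk could have cost you the signal. The suspected reason is that bulky milk proteins shield the lipid before your domain arrives. Spot and dry two new strips. Stir the domain, still at 2 µg/mL, into freshly made 5% skimmed milk in PBS with 0.1% Tween 20. Drop one strip in unblocked, and pre-block the other. Give both 1.5 hours with the domain, develop as before, and image them together. Few protein–lipid pairs have been examined this way, so let your strips decide.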